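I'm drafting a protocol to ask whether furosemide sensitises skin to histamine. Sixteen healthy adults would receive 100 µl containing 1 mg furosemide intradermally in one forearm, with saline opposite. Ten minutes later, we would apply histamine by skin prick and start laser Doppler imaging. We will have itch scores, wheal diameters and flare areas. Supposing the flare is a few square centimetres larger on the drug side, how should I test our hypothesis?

Each image in that design records the combined effects of a needle, an injected solution and histamine. In healthy human forearm skin, 100 µl of saline alone raises blood flow over a few square centimetres, and including 1 mg furosemide makes that flare about twice as large. It brings no itch or wheal, so your other readouts would miss it. Histamine flares there are larger after furosemide by about the area the drug adds unaided, so your expected result would not establish sensitisation.

The essential addition is to image the pretreatment without histamine. Laboratories disagree about this response, so measure it with your own solution and scanner.

1. Give a small group 100 µl of the furosemide solution in one forearm and 100 µl of 0.9% saline in the other. Score itch and wheal separately.
2. Image a 25 cm² field before each injection, then once a minute for ten minutes.
3. For each site, set the threshold at the baseline pixel mean plus two standard deviations. Count the contiguous area above it around the injection.
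4. Take drug minus saline for each person. Recruit more people if the estimate is too noisy to interpret.

Closely matching flares, with no itch or wheal, let you retain your saline-controlled protocol.

If the responses differ, the first thing to try is four conditions: drug with histamine (A), saline with histamine (B), drug alone (C) and saline alone (D). Include a pH-matched vehicle site to see whether the formulation contributes. A clearly positive (A − B) − (C − D) points towards sensitisation, although a value around zero leaves it possible, since overlapping areas need not sum.

Write the histamine-free session into the protocol as its first stage.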